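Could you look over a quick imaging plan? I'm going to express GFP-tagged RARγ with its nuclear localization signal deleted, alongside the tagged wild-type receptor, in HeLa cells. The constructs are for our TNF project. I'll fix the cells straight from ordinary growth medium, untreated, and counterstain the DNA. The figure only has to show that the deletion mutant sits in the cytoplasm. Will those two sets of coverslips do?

Your cells are untreated, so the figure concerns where a construct resides at rest. A nuclear paralog becomes necessary when a death stimulus moves a protein and you want to call that release selective, or attribute it to the same mechanism across treatments. You are making neither claim, and the wild-type receptor is the right comparison.

Image both sets with the same settings, outline the nuclei from the DNA stain, and measure nuclear and cytoplasmic GFP. If the mutant lies mainly outside the nucleus, report it as cytoplasmic in untreated HeLa cells.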